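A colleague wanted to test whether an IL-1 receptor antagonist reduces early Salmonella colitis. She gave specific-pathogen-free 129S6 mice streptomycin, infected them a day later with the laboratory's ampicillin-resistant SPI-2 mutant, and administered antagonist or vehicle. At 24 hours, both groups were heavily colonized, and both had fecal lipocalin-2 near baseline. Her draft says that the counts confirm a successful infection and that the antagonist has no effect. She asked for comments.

The vehicle group had almost no inflammation to reduce, so the antagonist has not yet been tested. Suspect the pretreatment first. After streptomycin, a SPI-2 mutant can colonize densely without causing day-one colitis, despite having functional SPI-1. Ampicillin leaves a different microbiota and can give around a hundredfold more lipocalin-2 at that time.

She should verify the strain's resistance, then gavage 20 mg ampicillin sodium salt in 50 µL sterile water once. Oral infection with 5 × 10^7 CFU follows 24 hours later. Because support for this regimen comes from a single institution, she should first try it in a few of her own vehicle-treated mice. Lipocalin-2 should be low just before infection and well above 200 ng/g a day afterward, with about 10^9 CFU/g feces and colitis on cecal sections.

Once that holds, she can repeat both arms with ampicillin, without pooling them with the first run. The claim of no effect should come out of the draft.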